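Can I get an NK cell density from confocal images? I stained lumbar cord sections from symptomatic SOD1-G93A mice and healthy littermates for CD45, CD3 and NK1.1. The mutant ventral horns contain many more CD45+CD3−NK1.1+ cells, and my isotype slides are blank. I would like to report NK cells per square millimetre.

Co-stain for Iba1 and NKp46, with spleen as a positive control, and count only the Iba1−NKp46+ cells in your population as candidate NK cells. In these diseased cords, microglia and CD45-high F4/80+ myeloid cells can carry NK1.1 themselves. Microglia turn up its gene, Klrb1c, so the staining is probably real, and blank isotypes cannot settle identity. Your present count therefore establishes no rise in NK cells, or in any innate lymphoid cell. Findings vary between laboratories, so check by scoring NK1.1 on Iba1+ cells in both genotypes.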